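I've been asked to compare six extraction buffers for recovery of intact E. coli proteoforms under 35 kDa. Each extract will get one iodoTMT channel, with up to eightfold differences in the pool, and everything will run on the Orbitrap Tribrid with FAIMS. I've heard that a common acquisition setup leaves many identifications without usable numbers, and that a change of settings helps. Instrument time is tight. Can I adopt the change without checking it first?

Yes. Small E. coli proteoforms, this cysteine tag, unequal channels and this instrument are the conditions under which the gain holds. Asking about extraction buffers changes none of them.

What happens is that a lone stepped HCD scan at 30/40/50% leaves about three in four cysteine-containing identifications short of at least one reporter. The remainder give convincing ratios in a mixture made from one lysate, which makes the loss easy to overlook. The remedy is to take two MS2 scans of each precursor, using 25% CID to identify it and 80% HCD to measure its reporters. That gives about twice as many quantified proteoforms.

The price is roughly 30% of my identifications, which I can accept because ranking buffers takes measured recoveries. For planning, I'll assume full reporter sets for around 60% of the identifications with cysteine. Once the untagged, cysteine-free ones are included, that is a quarter to a third of everything identified.

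I'm skipping the side-by-side run and queuing the pool with both scans.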